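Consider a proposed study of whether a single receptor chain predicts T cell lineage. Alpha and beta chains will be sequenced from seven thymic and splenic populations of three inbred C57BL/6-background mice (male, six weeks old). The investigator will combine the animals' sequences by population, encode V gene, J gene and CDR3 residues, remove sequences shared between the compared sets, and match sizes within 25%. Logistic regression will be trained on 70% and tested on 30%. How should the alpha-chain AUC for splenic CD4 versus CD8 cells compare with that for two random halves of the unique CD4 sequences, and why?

Two random halves of the unique CD4 sequences come from the same distribution. Any pattern that separates them in training is accidental and will not carry over to the test set.

CD4 and CD8 cells, however, are selected on MHC class II and class I respectively. The alpha chain contributes to that recognition through its V-encoded loops and CDR3, so the lineages differ in V usage, J usage and CDR3 composition. Logistic regression can learn these biases. Separation will be incomplete because the preferences overlap and the unseen beta chain also influences fate. Removing shared sequences eliminates contradictory labels, and the small size imbalance has little bearing on AUC.

Could pooling animals blur the distinction? That would require lineage preferences to differ substantially between mice. These animals share their MHC, receptor gene segments, sex and age, so their individual rearrangements differ but are selected by the same rules. Each mouse also contributes to both classes. Pooling therefore mainly supplies more examples of the same signal.

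The CD4 versus CD8 classifier should score clearly higher, with a moderate AUC, as a rough estimate 0.7, while the random CD4 halves should score about 0.5.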